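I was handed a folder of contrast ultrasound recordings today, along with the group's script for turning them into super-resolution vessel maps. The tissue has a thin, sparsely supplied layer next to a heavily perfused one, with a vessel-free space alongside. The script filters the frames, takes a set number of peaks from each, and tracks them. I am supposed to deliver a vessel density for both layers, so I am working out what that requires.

Each frame is a mixture of bubble echoes, leftover tissue signal and electronic noise, and all three make peaks. If the script takes only the brightest, the dense bed and the junk will probably use up the allowance. My thin layer could vanish even with the number set above the true bubble count, while the rest of the picture looks excellent.

That mechanism isn't firmly established, so I'll test it. Do frames actually reach the allowance? If so, I'll disable it, alter nothing else, and look for organized vessels in the thin layer beyond the scatter in the vessel-free space. Finding them would put the blame on the script. I can't take densities from that run, though, since I will have let false positions in too.

The real work is therefore ahead of localization. I'll align frames by phase correlation, then apply singular value decomposition to about 800 at a time, cutting where the singular value curve first inflects. If tissue lingers, I'll add a temporal high-pass near 50 Hz. That costs me axial speeds under c × cutoff / (2 × transmit frequency), with c the sound speed. At 15 MHz this is roughly 2.5 mm/s, so slower flow needs a lower cutoff.

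Next I'll take the standard deviation of intensity in the vessel-free space, checking that its noise is typical, and subtract it everywhere. I'll split approaching from receding flow by temporal frequency sign and localize each set with a Gaussian point spread function, leaving the allowance off. I'll try 3 × 3 pixels against other kernel sizes. Then I'll link by optimal assignment and drop tracks shorter than 10 consecutive frames.

I want that space almost blank, two separable layers, and counts that settle sensibly by themselves. Should the layer still be missing, I'll write "not reconstructed with these settings" and look into filters, plane, sensitivity and actual blood flow.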